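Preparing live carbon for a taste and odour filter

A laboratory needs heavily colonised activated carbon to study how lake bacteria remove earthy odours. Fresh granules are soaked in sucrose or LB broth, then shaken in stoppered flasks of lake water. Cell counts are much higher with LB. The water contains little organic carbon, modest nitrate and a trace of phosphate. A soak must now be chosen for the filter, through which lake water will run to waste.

Judge nutrients by cumulative supply. A flask exhausts its minerals, favouring LB, whereas flow keeps delivering them to adsorbed sugar. Calculate supply per gram as concentration × flow × time ÷ dry carbon mass. A preload of 24 mg sucrose per gram needs at most roughly 1.2 mg nitrogen and 0.26 mg phosphorus. If eight days of flow approaches this, choose sucrose, which can give several times more biofilm than LB. Harvest near day eight, because the gain fades. The evidence comes from one groundwater, so confirm the choice in small flowing columns.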